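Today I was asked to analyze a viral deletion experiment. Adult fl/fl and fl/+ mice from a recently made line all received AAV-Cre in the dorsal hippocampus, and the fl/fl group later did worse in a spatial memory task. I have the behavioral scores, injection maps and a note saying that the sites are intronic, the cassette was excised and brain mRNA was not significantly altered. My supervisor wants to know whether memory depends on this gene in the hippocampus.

I should request fl/fl mice given a Cre-free virus before answering. A local injection feels like a local experiment, but the impaired group has also carried two modified copies in every cell for life. Those could be nearly inactive, since an intronic insertion can cut protein output while leaving the qPCR target detectable.

I want both genotypes tested with both viruses at the same age. I also want adjacent hippocampal sections from Cre-free homozygotes and wild types probed for message and protein, with an antibody that distinguishes related proteins. Meanwhile, I can check whether heterozygote matings yield a quarter homozygotes, request embryo genotyping if they fall short, and look for known null traits elsewhere.

If control-injected homozygotes have normal protein, anatomy and memory, I can attribute the deficit to deletion in the cells a reporter marks. If they are somewhat impaired, I will say so and count only the further decline. If they are equally impaired, I will describe a constitutive hypomorph and propose hippocampal rescue to test the location.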